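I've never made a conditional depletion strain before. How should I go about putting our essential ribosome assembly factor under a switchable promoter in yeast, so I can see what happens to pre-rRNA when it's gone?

I'd replace the native promoter with GAL1 and shut it off with glucose, the standard approach for assembly factors.

1. Amplify the kanMX6-PGAL1-3HA cassette from the Longtine pFA6a series, adding 40 to 50 bases of homology to insert it in frame at the start codon.
2. Transform a Gal-positive haploid by lithium acetate, recover for four hours in YP galactose, and select on galactose with 200 µg/ml G418. Keep glucose out, since the gene is essential.
3. Check both junctions by PCR and keep two clones that grow well on galactose but poorly on glucose.
4. Shift log-phase cells to 2% glucose and sample at 0, 2, 4, 8, 12 and 16 hours, diluting to keep OD600 below 0.8. Treat the parent identically, because changing sugar itself alters ribosome synthesis.
5. Follow depletion by anti-HA western, and probe northerns for ITS1 and ITS2 to see the 35S, 27S, 20S and 7S precursors.

Trust the earliest processing changes most, as those appearing after growth slows are often indirect. Rescue with a plasmid-borne copy confirms specificity.

If overexpression is harmful or depletion drags, use the weaker GALS promoter, and omit the tag if it impairs function. Tet-off avoids the sugar shift, while an auxin degron is better for immediate effects, often removing the protein within an hour.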